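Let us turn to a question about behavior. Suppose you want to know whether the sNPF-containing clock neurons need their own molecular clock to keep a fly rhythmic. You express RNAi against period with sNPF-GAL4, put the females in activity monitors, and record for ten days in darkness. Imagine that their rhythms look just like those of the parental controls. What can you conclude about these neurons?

The usual move is to look up the peptide, assume you hit four s-LNvs and two LNds per hemisphere, and declare their clocks dispensable. But you may never have reached them. A driver can capture just part of a gene's regulation. Even with antibody-stained 40xUAS-mCD8::GFP, sNPF-GAL4 labels about none of these cells in females, and averages less than half a cell per class per hemisphere in males.

That picture comes from scant evidence on a single line, so look at your own flies. Cross in the reporter and dissect light-entrained females around ZT20. Locate the neurons with Timeless and PDF antibodies, and only then ask which are green. Bright mushroom bodies tell you the procedure worked.

Now, an invisible reporter does not exclude some RNAi activity, so also stain the knockdown flies for Period protein in those same cells. If it persists, you have not tested your hypothesis. Choose a driver whose coverage you have counted, confirm the knockdown, and record again. Only then can normal rhythms tell you something about those clocks.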